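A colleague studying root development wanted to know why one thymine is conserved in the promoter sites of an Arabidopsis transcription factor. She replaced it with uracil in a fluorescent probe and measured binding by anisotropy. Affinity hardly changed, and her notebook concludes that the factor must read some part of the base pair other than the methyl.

Swapping in uracil is the standard test, but it assumes an otherwise unchanged complex. A compensating rearrangement could hide recognition, although evidence for this is limited. She should also measure cytosine against 5-methylcytosine at that position, each paired with guanine. At 25 °C, the methyl contributes 0.59 ln[Kd(C)/Kd(5-methyl-C)] kcal/mol. She should then footprint the thymine, uracil and methylcytosine probes with DNase I, without protein and at saturation. Rescue beyond replicate error, with a normal footprint, favors recognition. If uracil changes cleavage only with protein present, its Kd cannot isolate the methyl's native contribution.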